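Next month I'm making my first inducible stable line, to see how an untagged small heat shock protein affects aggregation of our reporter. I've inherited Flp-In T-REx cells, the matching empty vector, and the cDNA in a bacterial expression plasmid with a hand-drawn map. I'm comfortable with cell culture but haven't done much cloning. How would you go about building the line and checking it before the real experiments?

I'd sequence both plasmids first, then move just the coding sequence into your vector, presumably pcDNA5/FRT/TO.

1. Compare the cDNA with the reference, looking for leftover tags, mutations or a missing stop codon. Terminal additions can alter small heat shock protein oligomerization.
2. Amplify it with a high-fidelity polymerase, adding a Kozak sequence, a stop codon and two restriction sites absent from the insert. Put GCCACC directly before the ATG and keep the native second codon. Leave the old plasmid's upstream bases behind, since they can sometimes shift initiation to a later methionine and shorten the protein. Ligate, then sequence the finished plasmid from the promoter through the downstream junction. Ordering it synthesized in the vector is a good alternative if time is short.
3. Check the cells for mycoplasma. For the 293 version, maintain them in 100 µg/mL Zeocin and 15 µg/mL blasticidin, using tetracycline-free serum.
4. Without antibiotics, transfect a six-well with 2 µg DNA at 9:1 pOG44 to construct. You'll need to obtain pOG44, which supplies the recombinase. Include empty vector and no-pOG44 controls.
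5. Split after 48 hours and select with 100 to 200 µg/mL hygromycin plus blasticidin, without Zeocin. Expect colonies in two to three weeks, then pool and freeze early.
6. Confirm Zeocin sensitivity, and blot after 24 to 48 hours with 0 to 1,000 ng/mL doxycycline, looking for a single band of the expected size. Parental cells show the endogenous level, and immunofluorescence shows uniformity.

In the aggregation experiments, include the empty vector line with doxycycline, and check that induction doesn't change total reporter levels.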